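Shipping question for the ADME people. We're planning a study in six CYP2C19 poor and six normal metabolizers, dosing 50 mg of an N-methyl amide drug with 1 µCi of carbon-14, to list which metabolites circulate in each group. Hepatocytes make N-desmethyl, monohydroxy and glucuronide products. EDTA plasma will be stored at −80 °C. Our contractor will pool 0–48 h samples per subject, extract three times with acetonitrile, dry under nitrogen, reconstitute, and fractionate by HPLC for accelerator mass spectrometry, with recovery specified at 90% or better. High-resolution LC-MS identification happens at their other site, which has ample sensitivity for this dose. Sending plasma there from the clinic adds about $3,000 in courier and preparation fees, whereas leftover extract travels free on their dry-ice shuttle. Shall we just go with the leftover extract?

Leftover extract is attractive because it is the same material that produces the radiocarbon profile. Sensitivity is ample, the tracer is too slight to disturb the mass spectra, and EDTA and storage at −80 °C are common to both routes. Pooling dilutes short-lived metabolites, but that would also apply to pooled plasma. Poor extraction of a polar glucuronide is limited by the recovery specification, although a minor one could be missed.

Recovery, however, counts carbon-14 and does not show that molecules survive unchanged. An N-methyl amide is demethylated through an N-hydroxymethyl intermediate. Unlike the corresponding intermediates from amines, these can be stable enough to circulate and be glucuronidated, yet they can still lose formaldehyde to give the N-desmethyl compound. The hepatocyte products fit that possibility, although the monohydroxy product could equally be a stable one hydroxylated elsewhere.

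Drying under nitrogen does more than remove acetonitrile. It often involves warming, strips carbon dioxide so that the residue can turn alkaline, and carries off formaldehyde, all of which favor that breakdown. With the label elsewhere than the methyl group, recovery would remain excellent. A circulating metabolite could then disappear from the list while the N-desmethyl product was inflated, blurring any difference between the CYP2C19 groups. Both sites would agree, because both would be examining the same altered extract, and the free dry-ice shipment could not reverse the change.

This is a risk inferred from the structure, and the extract may well prove faithful. But the list of metabolites is the study's whole result, $3,000 is small beside dosing twelve people with radiolabel, and the available sensitivity should make a concentration step unnecessary.

With moderate confidence, the better choice is to pay for shipping frozen plasma. The identification site should prepare it by cold acetonitrile precipitation and inject promptly without drying, since repeating the contractor's workup would forfeit the benefit.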